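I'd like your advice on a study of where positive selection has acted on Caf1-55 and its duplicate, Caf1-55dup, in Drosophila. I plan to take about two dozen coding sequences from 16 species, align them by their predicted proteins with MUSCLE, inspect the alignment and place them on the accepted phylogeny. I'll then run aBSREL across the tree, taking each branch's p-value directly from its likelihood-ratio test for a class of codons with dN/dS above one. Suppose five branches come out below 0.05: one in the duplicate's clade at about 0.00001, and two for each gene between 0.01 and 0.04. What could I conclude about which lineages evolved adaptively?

Along each branch, a copy of Caf1-55 accumulates mutations, losing most amino acid changes to purifying selection and fixing a few by drift or advantage. The sequence sampled today retains that history regardless of how the fly was handled, but it holds only a small number of informative substitutions per branch. A gene experiencing no adaptation can occasionally collect a cluster of replacements that resembles selection, and every branch tested offers another opportunity.

About 24 sequences give roughly 45 branches. At an uncorrected threshold of 0.05, up to about two would be expected to pass by chance. The test is conservative for strongly constrained genes, so the true expectation may be lower, but four marginal results cannot be securely separated from that background. Holm correction requires the smallest p-value to fall below about 0.0011. The value of 0.00001 passes comfortably, becoming about 0.0005, whereas those between 0.01 and 0.04 become roughly 0.4 to 1. This is large enough to change the conclusion.

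A newly duplicated copy may also experience relaxed constraint while its partner does the essential work. That pushes dN/dS towards one, which the null model already allows, so it is a poor explanation for the strongest result. A misaligned stretch could produce such a signal, but protein-guided alignment and inspection make this less likely for these closely related sequences.

The supported conclusion is episodic positive selection on one branch in the Caf1-55dup clade, affecting a subset of codons. The other four branches, including both for the ancestral gene, are only nominally significant and should not be reported as adaptive lineages, although selection there is not excluded. The analysis should report aBSREL's Holm-corrected p-values across all tested branches, and it would not establish that both genes evolved adaptively.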